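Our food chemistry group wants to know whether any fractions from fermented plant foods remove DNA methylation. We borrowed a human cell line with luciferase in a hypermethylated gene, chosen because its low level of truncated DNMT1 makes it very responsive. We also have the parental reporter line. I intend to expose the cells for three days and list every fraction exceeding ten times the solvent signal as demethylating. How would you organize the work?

Make promoter bisulfite sequencing the test that puts a fraction on your list, and use luminescence only to choose what gets sequenced. In cells like yours, inhibiting class I HDACs, EZH2 or EED can clear a tenfold threshold while the DNA stays methylated. The likely reason is that the remaining DNMT1 maintains methylation but makes a poor scaffold for repressors. This matters for fermented foods, which can contain the HDAC inhibitor butyrate.

Begin by running decitabine, tazemetostat and mocetinostat dilutions separately on both lines for 72 hours. Start around 1 µM for tazemetostat and 300 nM for mocetinostat, and divide by each line's own solvent signal. The effect has been characterized in just one mutant background, so you need your own benchmarks.

Next, screen the fractions and compare promoter methylation in active and solvent wells. Where it is unchanged, report probable chromatin-mediated derepression, and follow up with ChIP for H3K27ac and H3K27me3 and qPCR of other methylated genes. If there are too many hits to sequence, a UHRF1-hypomorphic counterscreen should help favor true demethylators.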